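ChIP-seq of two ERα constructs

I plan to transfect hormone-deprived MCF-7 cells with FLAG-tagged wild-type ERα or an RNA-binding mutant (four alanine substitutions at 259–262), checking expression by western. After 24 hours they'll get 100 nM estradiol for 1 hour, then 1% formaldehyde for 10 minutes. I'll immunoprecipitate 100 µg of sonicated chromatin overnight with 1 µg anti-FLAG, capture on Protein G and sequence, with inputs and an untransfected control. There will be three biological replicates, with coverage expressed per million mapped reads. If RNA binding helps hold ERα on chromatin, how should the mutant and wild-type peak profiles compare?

Formaldehyde captures ERα where it sits, and anti-FLAG enriches those fragments over a large background of unbound DNA. Because that background supplies most reads in a transcription factor ChIP, scaling per million reads still reveals a widespread loss of occupancy as shorter peaks.

Tube-to-tube differences in shearing, pulldown or library preparation can also change peak heights. To mimic a binding defect, however, they would have to disfavour the mutant consistently. Both constructs share the tag, antibody, cell line and chromatin amount, and three replicates processed side by side will show how large the scatter is. It is an unlikely explanation for a clear, repeated difference.

If RNA binding helps retain ERα, then at comparable expression the mutant should give lower peaks at largely the same sites as wild type. Its average profile over wild-type peak centres should be lower and its heatmap fainter, with some weak sites falling below the calling threshold. The most RNA-dependent sites should lose most, while strong estrogen response elements should keep appreciable signal through direct DNA binding.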